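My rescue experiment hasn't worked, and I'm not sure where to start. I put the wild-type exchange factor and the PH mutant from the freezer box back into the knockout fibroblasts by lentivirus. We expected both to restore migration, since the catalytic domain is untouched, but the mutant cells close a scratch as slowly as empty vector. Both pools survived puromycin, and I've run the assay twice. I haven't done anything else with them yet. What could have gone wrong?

Possibly nothing went wrong. Many exchange factors need their PH domain to reach the membrane or support catalysis, so an intact catalytic domain doesn't guarantee rescue. Assuming your wild type restored migration, this could be a real result.

First, though, blot both pools alongside parental and empty-vector cells. Puromycin survival doesn't show that your protein is made, and PH mutations can destabilise it. Send the freezer plasmid for whole-plasmid sequencing the same day, since it may not be what the label says. If the sequence is wrong, remake it. If expression is low, transduce with more virus or sort for matched levels, and switch to a milder substitution if it stays low.

If both checks pass, compare localisation by tag or immunofluorescence a few hours after scratching. Wild type at the leading edge with mutant in the cytosol suggests a targeting defect, which you can test by adding a CAAX membrane anchor to both. If the mutant localises normally, or anchoring doesn't help, measure activation of the target GTPase by pulldown, as the PH domain may contribute to exchange itself.

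For the next scratch, use independently transduced pools, since two runs on the same cells test only one infection. Use low serum or mitomycin C so that differences in proliferation don't pass for migration.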